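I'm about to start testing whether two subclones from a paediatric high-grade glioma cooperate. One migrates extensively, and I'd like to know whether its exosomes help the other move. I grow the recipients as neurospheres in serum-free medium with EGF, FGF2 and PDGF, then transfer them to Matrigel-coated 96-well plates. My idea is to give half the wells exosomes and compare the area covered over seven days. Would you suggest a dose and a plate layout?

Use four conditions from the beginning. Serum-free medium with those supplements is still highly stimulating, and your neurospheres supply their own exosomes, so a two-condition plate could look negative even with active donor material.

Establish a GW4869 concentration that cuts vesicle output per cell yet leaves recipients viable all week; 10–20 µM is a reasonable starting range. Without such a dose, this plan cannot answer your question.

Keep half the plate in inhibitor and half in matched DMSO. Within each half, give either plain liposomes or exosomes from untreated donors, starting at 10 µg/mL protein on day zero and repeating every 48 hours. Photograph daily and normalise to starting area.

Make the exosome-minus-liposome difference under GW4869 your primary outcome. Over independent experiments, test whether it exceeds the same difference under DMSO. A gain confined to inhibited wells means donor exosomes can substitute for a reduced internal supply. To learn whether the donor is special, add back recipient exosomes too.

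The supporting evidence covers few tumours, and the drug affects ceramide metabolism generally, so follow up any unrescued slowing with RAB27A knockdown.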